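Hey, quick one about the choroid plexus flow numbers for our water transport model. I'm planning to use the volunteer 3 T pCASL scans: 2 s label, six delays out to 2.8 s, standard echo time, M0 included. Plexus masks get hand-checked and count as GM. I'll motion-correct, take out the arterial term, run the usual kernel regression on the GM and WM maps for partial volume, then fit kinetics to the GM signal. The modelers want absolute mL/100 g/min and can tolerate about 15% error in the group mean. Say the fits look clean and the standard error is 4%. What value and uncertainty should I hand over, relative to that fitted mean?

The 4% tells you how precisely you have estimated the mean, but any bias shared across volunteers sits outside it. Motion correction and checked masks deal with much of the misplacement, removing the arterial term limits signal from blood passing through, and six delays should handle arrival time reasonably well.

That leaves where the labelled water goes after arrival. The plexus is highly permeable and bathed in CSF, so some label can cross into the ventricle within your measurement window. Once there it decays with a T1 of around four seconds, much more slowly than in blood or tissue. A standard echo time records that signal along with everything else.

Your regression, though, has only GM and WM terms, which amounts to assuming that CSF carries no difference signal. That is a poor assumption in voxels made of thin plexus fronds and ventricular fluid. The CSF label will largely be assigned to GM and scaled up by the small tissue fraction. The plexus did deliver much of that water, but fitting it with tissue relaxation treats its persistence as extra delivery. The curves could still look clean, because flow and transit time can absorb the mismatch. M0 calibration would not reliably cancel it.

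I therefore expect the fitted mean to be too high. I am fairly confident of that direction, and the bias could well exceed 15%, but these details do not support a numerical correction.

I would not hand over the mean ±4%, or even ±15%, as absolute flow. Rerun the regression with a CSF term at each delay, refit, and report that estimate with its own standard error and the shift from the original as a measure of model sensitivity. If the tissue and CSF terms cannot be separated stably, give the modelers the original only as a probable upper estimate whose accuracy is not established to their tolerance.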